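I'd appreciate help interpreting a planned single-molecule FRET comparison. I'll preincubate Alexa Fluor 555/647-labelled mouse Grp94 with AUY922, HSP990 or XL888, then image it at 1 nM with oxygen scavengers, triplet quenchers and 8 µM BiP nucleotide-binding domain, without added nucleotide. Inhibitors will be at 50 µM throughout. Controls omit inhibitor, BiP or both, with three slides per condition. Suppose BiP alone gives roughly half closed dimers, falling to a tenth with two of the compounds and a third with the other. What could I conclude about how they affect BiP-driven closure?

If the apparent difference between compounds proved wrong despite good controls, the obvious unseen step would be occupancy, since omitting inhibitor or BiP does not show how much Grp94 is drug-bound. Suppose every bound dimer were closed a tenth of the time and every unbound dimer half the time. A closed fraction of one third would then require nearly 60% to be unbound, implying an effective dissociation constant of roughly 70 µM. These compounds bind Grp94 in the nanomolar range, are present throughout, and cannot be depleted by 1 nM protein. Affinity or free concentration would have to fall by hundreds of times or more, which is unlikely.

A second possibility is that a compound or its solvent alters the dyes, causing states to be misassigned. That would have to move about a quarter of all molecules between FRET populations. These inhibitors do not absorb appreciably at the dyes' wavelengths, 50 µM is too dilute for meaningful collisional quenching, and a large local effect should show in brightness or peak positions.

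The reasonable conclusion is that all three inhibitors oppose BiP-driven closure, but to different degrees when bound. Two reduce the closed population about fivefold, while the third remains substantially compatible with closure. The closed-to-open ratio falls from about 1 to 0.11 and 0.5, respectively, and the matching samples without BiP show how much BiP-dependent closure survives. Because no nucleotide was added, this reflects a conformational effect on the BiP-stabilized state, which need not be identical to the ATP-closed state. Populations alone do not distinguish slower closing, faster reopening or an accompanying weakening of BiP binding.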